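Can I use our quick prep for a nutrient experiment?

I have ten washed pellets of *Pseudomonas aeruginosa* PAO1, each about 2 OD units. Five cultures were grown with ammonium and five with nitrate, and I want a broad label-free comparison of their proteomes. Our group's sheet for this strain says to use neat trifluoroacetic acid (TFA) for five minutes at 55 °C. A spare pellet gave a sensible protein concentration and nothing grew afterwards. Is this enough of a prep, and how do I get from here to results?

Yes, follow your sheet. The time to distrust this treatment is when you work with *Staphylococcus aureus* or move to an untested organism. In *S. aureus*, it can kill every cell and give a reasonable protein reading while yielding far fewer identified peptides than bead-beating. You have *P. aeruginosa*, where TFA rivals bead-beating, and you are using your group's established strain. There is no reason to change the extraction.

1. Remove residual liquid from the pellets. Process both conditions together in a mixed order.
2. In a fume hood, wearing suitable gloves and eye protection, add 50 µL of neat TFA to each pellet. Mix and hold at 55 °C for 5 minutes. Resist turning up the heat, because more than 2 minutes at 85 °C causes substantial hydrolysis.
3. Carefully add 450 µL of 2 M Tris base. The tubes will warm up. Check that the pH is around 8.
4. Follow your laboratory's inactivation procedure before taking samples out of containment.
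5. Reduce and alkylate with 10 mM TCEP and 40 mM chloroacetamide for 5 minutes at 95 °C. Heating is acceptable now that the acid is neutralised.
6. Measure protein with a compatible assay, take 20 µg and dilute it about fivefold with water. Add 0.4 µg of trypsin and leave overnight at 37 °C.
7. Acidify, desalt on C18 and run equal peptide amounts in randomised order with the same instrument settings.
8. Search against the PAO1 proteome at a 1% false discovery rate. For routine quality control, inspect missed cleavages and replicate agreement, and divide the number of proteins with at least two peptides by the number of protein-coding genes. Values of 35–55% are common for single runs.
9. Normalise the log-transformed intensities and test nitrate against ammonium, treating each culture as one replicate and correcting for multiple testing.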